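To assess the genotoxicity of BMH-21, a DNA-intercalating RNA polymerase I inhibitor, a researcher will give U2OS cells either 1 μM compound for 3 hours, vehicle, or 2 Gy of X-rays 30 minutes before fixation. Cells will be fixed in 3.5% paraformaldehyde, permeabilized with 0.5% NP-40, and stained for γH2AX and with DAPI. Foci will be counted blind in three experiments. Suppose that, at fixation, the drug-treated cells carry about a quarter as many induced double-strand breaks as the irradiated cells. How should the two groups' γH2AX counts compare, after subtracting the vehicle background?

γH2AX reports the cell's response to a break, since ATM or a related kinase must phosphorylate the surrounding chromatin before a focus appears. Because BMH-21 intercalates into DNA, it is reasonable to ask whether it could suppress that response and leave breaks unmarked.

For that to change the comparison, 1 μM compound would have to inhibit these kinases or block their access to chromatin across much of the nucleus. Intercalation alone does not imply either effect. Doxorubicin and actinomycin D both intercalate and still allow strong γH2AX formation. The response is also redundant, with DNA-PK able to substitute for ATM, and each focus spans roughly a megabase of chromatin, so modest local interference would be more likely to dim it than abolish it. Inhibiting ribosomal RNA synthesis does not remove the existing kinases or H2AX within three hours. There is thus little reason to expect substantial masking.

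The drug-treated cells should show about a quarter as many excess foci as the irradiated cells. As a rough estimate, 2 Gy leaves 30 to 50 countable foci per nucleus at 30 minutes, near the peak of the response, so BMH-21 should give around 8 to 12 above vehicle. Merging of crowded foci in irradiated nuclei could raise the ratio slightly. Blind counting over three experiments should readily resolve this increase, placing the drug clearly above vehicle and well below the X-ray control.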